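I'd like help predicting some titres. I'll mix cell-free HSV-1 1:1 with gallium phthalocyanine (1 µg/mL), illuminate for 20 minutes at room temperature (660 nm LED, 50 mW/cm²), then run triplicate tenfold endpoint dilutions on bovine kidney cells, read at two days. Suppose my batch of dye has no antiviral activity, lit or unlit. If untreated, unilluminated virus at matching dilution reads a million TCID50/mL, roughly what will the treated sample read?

The detail that stands out is the light dose. Twenty minutes at 50 mW/cm² delivers 60 J/cm², which your treated sample receives and your reference does not. With the dye inactive, the prediction depends on whether that much red light can harm HSV-1 by itself.

For photochemical damage, something has to absorb the light. Viral DNA and proteins absorb in the ultraviolet, and the virion has no pigment that absorbs appreciably at 660 nm. The usual photosensitiser in culture medium, riboflavin, responds to ultraviolet and blue light, while phenol red absorbs very little this far into the red. There is therefore no efficient route to damaging the genome or envelope.

Heating is the other possibility. Water is almost transparent at this wavelength, and the dye, at 0.5 µg/mL after mixing, will absorb only a modest fraction of the beam in a shallow sample. I would estimate warming of a few degrees at most under an ordinary LED arrangement. Starting from room temperature, that leaves the sample well below 37 °C, at which HSV-1 takes hours to lose much infectivity. A substantial loss within 20 minutes would need temperatures of roughly 45–50 °C or more.

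Any small loss would also be hidden by the assay's own scatter, since triplicate tenfold endpoint dilutions resolve titres only to roughly half a log. The 1:1 mixing is already accounted for by your matched reference, and reading both at two days keeps the scoring comparable.

Expect the treated sample to read **about 10⁶ TCID50/mL**, the same as the untreated virus. Individual titrations falling between roughly 3 × 10⁵ and 3 × 10⁶ would be ordinary variation around that value.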